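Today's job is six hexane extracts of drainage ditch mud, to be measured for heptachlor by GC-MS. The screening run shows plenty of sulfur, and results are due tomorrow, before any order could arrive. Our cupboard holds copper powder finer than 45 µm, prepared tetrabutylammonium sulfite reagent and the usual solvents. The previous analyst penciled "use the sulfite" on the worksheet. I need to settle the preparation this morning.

I will use the sulfite, as penciled, and keep this copper away from the extracts. EPA Method 3660B warns that copper powder can degrade heptachlor. That warning misleads when it is stretched to acid-activated, thoroughly rinsed granules of 10–40 mesh, which leave most heptachlor intact in refrigerated solvent. Those particles are about 0.4–2 mm across, though. Ours are under 45 µm, so we have just the material the warning describes.

I will follow the normal procedure, shaking each extract with the reagent and 2-propanol, making sure solid sulfite remains, washing with water and collecting the hexane layer.

Sulfite can lose analytes too, so I will carry triplicate spikes and a treated blank through it. With internal standard added after cleanup, percentage recovery is 100 times the normalized treated response over the normalized untreated response. A spiked ditch extract, corrected for its native heptachlor, will tell me whether the matrix changes anything. Once the controls pass and the peak at m/z 64 and 256 is gone, I can run the batch.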